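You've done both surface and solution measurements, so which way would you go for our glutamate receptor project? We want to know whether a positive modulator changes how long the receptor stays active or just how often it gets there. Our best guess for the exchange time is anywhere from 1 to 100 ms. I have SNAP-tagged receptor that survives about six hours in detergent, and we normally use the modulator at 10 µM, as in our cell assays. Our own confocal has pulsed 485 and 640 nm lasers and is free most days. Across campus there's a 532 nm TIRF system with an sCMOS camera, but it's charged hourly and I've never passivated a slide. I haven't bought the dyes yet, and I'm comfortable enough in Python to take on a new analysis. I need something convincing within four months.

I'd go with TIRF, using your confocal to check the sample first. Separating how long the receptor stays active from how often it activates requires dwell times, and a diffusing molecule is visible for only about a millisecond.

Buy SNAP substrates that suit 532 nm excitation, such as LD555 and LD655. Your 485 nm laser excites that donor poorly, but should allow a rough labelling and ensemble response check. Spend the first month on that, including a 10 µM modulator blank to check for fluorescence.

Buy PEG/biotin coverslips or learn from the TIRF group, and capture the receptor through NeutrAvidin and a biotinylated antibody. Start near 100 pM receptor with Trolox and an oxygen scavenger, and crop the camera for 5 to 10 ms frames. Compare vehicle and modulator at subsaturating glutamate, alternating their order and finishing within about four hours of solubilisation. Aim for a few hundred traces per condition across three preparations, then fit a hidden Markov model. Longer active dwells mean that it stays active longer, while shorter inactive dwells mean that it activates more often.

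Book a pilot by week six, because dwells below roughly 20 ms will blur. If you see only an averaged level, measure immobilised receptors on your confocal with a donor suited to 485 nm and photon-by-photon analysis. Collection is slower, but it reaches millisecond kinetics. If your modulator is BINA, 10 µM should be fine at 532 nm but can add enough background under blue excitation to obscure single molecules. Start at 1 µM on the confocal and repeat the blank. That dose may not give the full effect at subsaturating glutamate, so compare the FRET response at both doses on TIRF. Other modulators need lowering only if their blank is bright.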